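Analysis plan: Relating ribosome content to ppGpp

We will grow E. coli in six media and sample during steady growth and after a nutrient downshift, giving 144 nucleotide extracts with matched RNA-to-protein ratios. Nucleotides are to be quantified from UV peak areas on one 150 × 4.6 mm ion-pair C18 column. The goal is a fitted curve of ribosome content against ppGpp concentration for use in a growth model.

The curve depends on ppGpp being measured equally well throughout the queue. Although one column should outlast the project, ppGpp can separate into narrow and flattened portions after 30–50 injections. Integrating the narrow portion would build run order into the fit. Accumulated divalent metals are the presumed cause, though direct evidence is lacking.

**Column care.** Having verified tolerance of pH 8, we will treat the column every 20 injections with 30 mL of 50 mM EDTA at pH 8.0, since solvents alone remove metals poorly. We will rinse with 5% acetonitrile, using 20 mL beforehand and 30 mL directly afterward to avoid precipitation. Organic cleaning and ion-pair equilibration to stable retention will follow.

**Acceptance.** This schedule is provisional. Every tenth injection will be a ppGpp standard, judged against its area, width and symmetry on the new column. Deformation will trigger washing, reinjection of affected samples and a shorter interval, however good ATP looks. Persistent deformation will prompt a check for damage.

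**Choice of separation.** The low end of the curve requires basal ppGpp, which even maintained C18 may miss. Unless extracts spiked at anticipated concentrations are quantifiable, ppGpp and pppGpp will be measured separately by strong anion exchange (5 µm, 150 × 4.6 mm). The isocratic eluent will be 0.36 M ammonium phosphate, pH 3.4, with 2.5% acetonitrile, at 1.5 mL/min and with detection at 252 nm. Spikes every 10–20 runs will track shortening retention.

**Sampling and recovery.** About five OD600 units will be rapidly filtered into cold acetic acid, because centrifugation distorts nucleotide pools. Paired frozen samples will be spiked before extraction, giving recovery = (spiked area − unspiked area) / pure standard area. Each nucleotide will be divided by its own recovery, as roughly half the ppGpp may be lost.

**Fitting.** Only corrected values bracketed by acceptable standards will enter the model.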